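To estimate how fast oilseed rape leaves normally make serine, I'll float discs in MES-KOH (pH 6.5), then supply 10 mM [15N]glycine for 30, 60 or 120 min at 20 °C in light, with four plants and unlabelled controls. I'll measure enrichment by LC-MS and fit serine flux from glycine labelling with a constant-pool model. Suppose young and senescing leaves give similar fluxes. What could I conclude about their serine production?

The model needs the label to trace metabolism without changing it, so my first thought is how much glycine you're adding. Each millilitre at 10 mM holds 10 µmol, while a disc weighing a few tens of milligrams contains very roughly 0.01 to 0.2 µmol. Even modest uptake would enlarge that pool considerably. Glycine is also the direct substrate for glycine decarboxylase and serine hydroxymethyltransferase, so feeding it should drive extra serine synthesis and probably expand the serine pool too.

Would that cancel between ages? I wouldn't expect it to. Senescing leaves generally photorespire less, so supplied glycine could replace what they normally lack and hide a real difference. Both rates might also just reflect uptake, and enrichment alone won't reveal swelling pools.

I'd measure absolute pools over time, reduce the glycine until they stay steady, and sample within minutes, or use 13CO2 at ambient concentration. As it stands, you could say both ages label serine similarly under a glycine load, but their normal production rates would remain unknown.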